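Removing microglia from a mouse is meant to reveal what these brain cells do. One method makes cells vulnerable to an injected agent if they express both Tmem119 and Cx3cr1. Yet some lung macrophages express both, and are lost at lower doses. Even a two-marker definition can admit cells that its designers never surveyed, whose contribution is then attributed to the intended target.

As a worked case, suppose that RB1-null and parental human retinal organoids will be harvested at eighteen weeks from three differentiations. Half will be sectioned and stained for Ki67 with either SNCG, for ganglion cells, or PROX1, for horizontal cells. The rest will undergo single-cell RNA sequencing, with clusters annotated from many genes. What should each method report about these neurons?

The staining applies a short definition to tissue with an altered cast of cells, and will include everything that satisfies it. Where the mouse had lung macrophages, the mutant organoid has proliferating cone precursors, which stain for both SNCG and PROX1. Expect the sections to suggest more dividing neurons. Expect sequencing to show smaller ganglion and horizontal fractions, a fact about this system that the analogy could not supply.

The macrophages can be found by examining another organ, whereas the precursors must be distinguished within the counted field. A neighboring tumor map cannot do this, and paired neuronal markers may both be shared. Combine a nuclear stain, Ki67, one neuronal marker and a cone marker on each section, choosing RXRγ, CRX or OTX2 for labeling tumor while sparing control neurons. Score each cell through its depth, and record double-positive cells as cone-like. Excluding them should narrow the disagreement. Report the remaining candidates per organoid as well as by percentage, with their own Ki67 fraction.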